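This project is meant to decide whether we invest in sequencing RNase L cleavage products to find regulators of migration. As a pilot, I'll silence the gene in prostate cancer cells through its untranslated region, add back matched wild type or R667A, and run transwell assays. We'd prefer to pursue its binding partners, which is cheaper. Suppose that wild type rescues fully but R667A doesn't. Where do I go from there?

Off-target silencing would be the usual objection, but full rescue by wild type would dispose of that. The weaker link is letting one substitution speak for one activity. The same stretch of protein often supports several processes, and the phenotype reports all the damage together. Clipping a 14-3-3 docking site, for example, both loosens binding and reduces the phosphorylation needed for it, so in cells the affinity loss looks far worse than it is.

R667A certainly stops cleavage, but it may also change the protein's shape or associations. I could spend the sequencing budget looking for a cut transcript that has nothing to do with movement. There is a specific reason for doubt: R667A can fail in migration assays while Y312A, inactivated at an activator contact, rescues completely. That evidence is thin, so I need to verify it in our cells.

Before any sequencing, I'll repeat the pilot with the enzyme disabled in different ways, adding Y312A and the 1–335 fragment at wild-type levels. The fragment's effect on migration is unknown, so its failure would say little. I'll transfect 2-5A and examine ribosomal RNA cleavage, both in cells without endogenous activity and in ours. If a variant rescues with no detectable cleavage, I'll favour the partner work. If every inactive variant fails, sequencing becomes a better bet, though I'll still record the need for catalysis as unproven.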